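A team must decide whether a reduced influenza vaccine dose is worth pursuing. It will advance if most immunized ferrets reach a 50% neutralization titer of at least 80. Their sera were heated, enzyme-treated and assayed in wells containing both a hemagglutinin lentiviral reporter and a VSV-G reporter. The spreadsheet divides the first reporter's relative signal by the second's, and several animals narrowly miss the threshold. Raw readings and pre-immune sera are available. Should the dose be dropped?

Define each reporter's surviving fraction as (serum signal − background)/(no-serum signal − background), giving T for hemagglutinin and C for VSV-G. The spreadsheet reports T/C, which equals T only when C = 1.

Even treated ferret serum can inhibit VSV-G nonspecifically. Supposing T = 0.45 and C = 0.75 at 1:80, the ratio is 0.60, so a passing animal fails.

Evidence is limited, so inspect C directly. If it falls, decide using T alone, checking specificity against pre-immune sera. Validate future standards across dilutions for each species, trying the RdPro envelope first for ferrets and either for mice.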